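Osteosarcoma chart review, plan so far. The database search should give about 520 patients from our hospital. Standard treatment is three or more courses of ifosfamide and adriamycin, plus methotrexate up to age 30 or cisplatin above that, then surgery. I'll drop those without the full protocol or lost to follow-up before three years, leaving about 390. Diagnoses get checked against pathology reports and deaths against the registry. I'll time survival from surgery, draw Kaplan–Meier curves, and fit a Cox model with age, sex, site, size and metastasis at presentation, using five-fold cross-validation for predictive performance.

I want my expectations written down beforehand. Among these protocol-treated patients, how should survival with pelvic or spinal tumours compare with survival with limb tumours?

The expected direction follows mainly from surgical anatomy. Limb tumours can usually be removed with wide margins. Pelvic and spinal tumours lie against nerves, vessels and viscera, are often large at diagnosis, and more often leave residual disease that chemotherapy cannot reliably control.

The exclusion of about 130 of 520 patients could alter the mix of ages, sexes and sites. In particular, patients with unresectable or rapidly progressing axial tumours may never complete chemotherapy and surgery, leaving a more favourable axial group. To erase the difference, however, selection would have to leave axial tumours about as controllable as limb tumours. That is unlikely, because even operable axial disease carries more margin failures and local recurrence. The question also concerns protocol-treated patients, so differences from the full hospital population chiefly limit generalisation. A comparison of included and excluded patients will show their extent.

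Dropping those lost before three years is a separate concern, since it discards known survival time while retaining early deaths. This can lower the curves, but would reverse the comparison only if losses were heavy and very uneven by site. Censoring these patients at their last confirmed date alive is preferable, and the registry may establish their outcomes. Deaths within three years must remain as events. Timing from surgery is appropriate because the qualifying chemotherapy is already complete by then.

The expectation to record is that pelvic or spinal tumours will have worse survival than limb tumours, with a lower Kaplan–Meier curve and a hazard ratio above one, around two as a rough estimate. Adjustment for size, age and metastasis will probably reduce the association without removing it. The axial group may contain only a few dozen patients, so its confidence interval could be wide, and the conclusion will apply to patients who completed chemotherapy and reached surgery.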